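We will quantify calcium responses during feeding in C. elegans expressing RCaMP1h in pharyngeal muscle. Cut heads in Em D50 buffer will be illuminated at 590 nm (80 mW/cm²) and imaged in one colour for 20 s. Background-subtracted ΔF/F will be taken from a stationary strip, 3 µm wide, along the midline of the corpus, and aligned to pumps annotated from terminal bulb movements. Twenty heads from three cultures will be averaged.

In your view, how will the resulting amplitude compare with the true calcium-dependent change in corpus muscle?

Fluorescence in the strip depends on both the calcium-dependent brightness of RCaMP1h and the amount of muscle being sampled. A single colour cannot separate them. The corpus midline is where the lumen lies, and during each pump the radial muscles contract and pull it open, replacing fluorescent tissue in the strip with non-fluorescent buffer. Motion might be expected to mimic a calcium rise, but here it should mainly oppose one. A calcium-insensitive fluorophore in the same muscle would be expected to dim with each pump.

The effect is unlikely to be small. The lumen opens by several micrometres in an organ roughly 10 to 20 µm across, so a 3 µm strip could lose a few tens of percent of its muscle signal as a rough estimate, and more with optical sectioning. For illustration, a true 40% brightening combined with a 20% loss of muscle gives 1.4 × 0.8, or a measured rise of only 12%. Background subtraction does not restore this loss, and averaging preserves it because corpus opening is synchronised with the terminal bulb movements used for alignment.

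The indicator's slow kinetics add a second bias. During rapid pumping, fluorescence may not return to rest between contractions, further shrinking the per-pump change. Slower pumping in cut heads eases this, and any signal persisting after the lumen closes will be less affected by geometry.

The measured amplitude will most likely underestimate the true calcium-dependent change, possibly with an initial dip or even an inverted response during contraction, followed by an apparently delayed peak. A better measurement would integrate fluorescence over the full width of the corpus, including its outward movement, or use a ratio to a co-expressed calcium-insensitive fluorophore. Imaging that fluorophore alone with the same strip would establish the size of the bias.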